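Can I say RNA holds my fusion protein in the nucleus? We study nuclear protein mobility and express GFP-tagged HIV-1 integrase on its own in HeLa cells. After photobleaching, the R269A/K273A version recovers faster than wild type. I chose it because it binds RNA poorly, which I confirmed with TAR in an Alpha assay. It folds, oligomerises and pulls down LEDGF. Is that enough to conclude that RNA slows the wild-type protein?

Not yet. Your nuclei contain INI1/SMARCB1, a chromatin-remodelling subunit whose Rpt1 domain needs the same integrase residues as TAR. Your mutant impairs the two interactions to a similar degree, so faster recovery could reflect losing either. LEDGF binds at another site, and normal folding says nothing about which surface contacts survive.

The most useful addition is an INI1 arm in your Alpha experiment.

1. Make His-SUMO-tagged INI1 183–304. Do not trim it to 183–265, which binds poorly.

2. Test GST fusions of the integrase C-terminal domain against that protein and biotinylated TAR in parallel. Titrate wild type first so that you work below saturation. Stay around 100 mM NaCl, because at 500 mM RNA binding suffers while INI1 binding persists.

3. Subtract background, then divide mutant by wild type separately for each partner. Add W235F as the control that retains both and W235E as the one that loses both.

4. On the wild-type domain, compete TAR with INI1 and INI1 with TAR, using four-parameter fits. Look for similar IC50 values and little competition by an unrelated RNA hairpin. These values depend on your conditions and are not dissociation constants.

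5. Co-immunoprecipitate INI1 with your full-length fusions. People studying particles would also blot for INI1 incorporation, but you have none to test.

You could call the mutant RNA-selective if its INI1 binding stayed close to wild type and W235F, given your replicate spread. Expect otherwise, since its INI1 defect also occurs in cells. K264A/K266A is unlikely to help, as it loses both partners too, although that evidence is limited to the isolated domain.

If both interactions drop, write that this surface influences nuclear mobility. The binding overlap does not prove that INI1 is the tether, and other partners remain possible. Naming RNA would take a mutant that separates the functions or an independent line of evidence.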